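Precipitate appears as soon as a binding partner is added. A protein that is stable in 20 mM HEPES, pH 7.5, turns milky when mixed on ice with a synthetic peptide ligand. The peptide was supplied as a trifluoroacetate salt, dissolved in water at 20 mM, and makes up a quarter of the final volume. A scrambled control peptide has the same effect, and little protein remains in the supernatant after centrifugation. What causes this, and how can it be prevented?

The likeliest cause is acid from the peptide stock. Trifluoroacetate salts often give strongly acidic solutions in water, and 5 mM peptide can carry enough acid to overwhelm the 15 mM HEPES left after mixing. The protein then precipitates near its isoelectric point or unfolds, which explains why the scrambled control behaves identically.

To confirm this, mix peptide and buffer in the same proportions without protein and spot a little on pH paper. If it is acidic, make up the stock in 100 mM HEPES and adjust it to pH 7.5 with NaOH, checking that the peptide stays dissolved. Raise the protein buffer to 50 to 100 mM HEPES as well. Exchanging to the acetate or chloride salt can help, but the pH still needs checking.

If precipitation persists at neutral pH, suspect nonspecific charge interactions, particularly with a basic peptide and an acidic protein, since scrambling preserves net charge. Try 150 to 300 mM NaCl, and match the salt in the stock. If the peptide clouds in buffer alone, it is poorly soluble, so lower its concentration or use a DMSO stock, keeping final DMSO below 5%.

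You may also need much less peptide. A two- to fivefold molar excess, at least ten times the Kd, usually suffices. Add it gradually to a small aliquot of fresh protein first.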